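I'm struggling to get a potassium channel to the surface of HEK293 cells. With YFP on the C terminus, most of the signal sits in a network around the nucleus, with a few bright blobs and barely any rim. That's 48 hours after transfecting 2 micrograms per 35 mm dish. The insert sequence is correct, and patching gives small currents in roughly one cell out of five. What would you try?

That pattern suggests the channel is stuck in the ER, and my first bet is overexpression, with the blobs being aggregates or stacked ER membranes. Try 0.1, 0.3 and 1 microgram per dish, made up to the same total with empty vector, and look at 24 hours. Patch the dim, smooth cells, since the brightest are often the worst. Moving a duplicate dish to 28 to 30 °C for another day may also help folding.

The next suspect is the tag. Many potassium channels have export signals or a PDZ-binding motif at the C terminus, which YFP can mask. Ordinary YFP also dimerizes weakly, and four copies per channel can encourage clumping. Use the monomeric A206K version with a flexible linker of 10 to 15 residues, and try it at the N terminus, unless that end mediates inactivation in your channel.

The third possibility is a missing partner, so check what your subtype needs. Kir6 channels require SUR, Kir3.1 needs another Kir3 subunit, silent Kv subunits need Kv2, and Kv4 traffics much better with KChIP. If one applies, cotransfect at about 1:1 from the start.

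To separate these in one round, run the DNA titration with both your fusion and the untagged channel, marking the latter with a little separate GFP plasmid. Patch about ten cells per construct at the best dose. If both give good currents at lower doses, it was overload. If only the untagged channel does, change the tag. If neither does, look at partners and whether your protocol opens the channel. Include GFP-only cells, because HEK293 cells have endogenous outward currents of up to a few hundred picoamps that could account for your occasional responders.

Don't judge success by the rim alone, as a bright ER can hide a useful surface population. If imaging stays ambiguous, use surface biotinylation or stain an extracellular HA tag without permeabilizing. If transients remain unreliable, make an inducible stable line.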